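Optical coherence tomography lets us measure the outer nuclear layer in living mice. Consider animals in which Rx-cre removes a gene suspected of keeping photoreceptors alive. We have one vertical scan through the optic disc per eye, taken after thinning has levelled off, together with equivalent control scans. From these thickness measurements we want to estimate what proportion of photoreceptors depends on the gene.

Let a location normally hold N photoreceptors. A fraction r descends from recombined progenitors, and deletion kills a fraction L of those. If death is cell-autonomous, the number remaining is

N(1 − r) + Nr(1 − L) = N(1 − rL).

Insofar as thickness tracks cell number, fractional thinning is therefore about rL. It approaches L only where r approaches one.

Under Rx-cre, r can be one nasally and lower elsewhere. A vertical scan crosses dorsal and ventral retina, so it would underestimate L however many mice were imaged.

It follows that we should scan horizontally through the disc, record eye side to identify the nasal half, and calculate L ≈ 1 − (mutant nasal thickness ÷ control nasal thickness) at matched eccentricity. Temporal values must be reported apart.

The premise of nasal completeness is only weakly documented. Verify it by target staining in oriented wholemounts collected before degeneration, and relocate the scan if necessary. Finally, if adult photoreceptors normally express the target, stain the survivors. Positive cells belong to the escaped term, N(1 − r), while negative cells have persisted without it.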